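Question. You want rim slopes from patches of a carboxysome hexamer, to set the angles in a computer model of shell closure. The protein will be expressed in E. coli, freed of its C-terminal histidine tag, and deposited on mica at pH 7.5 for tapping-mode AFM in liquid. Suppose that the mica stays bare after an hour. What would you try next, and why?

Model answer. Whatever makes this specimen stick will also exert force on the shape being measured. A weakly joined layer that is drawn tightly against a plane tends to conform to it, so improving attachment can erase relief.

The obvious rescue here is magnesium and much more protein. That may well produce sheets, but they can be flat, probably because the hexamers adhere directly to the mica. Angles near zero would enter the model, wrongly implying that this protein contributes nothing to closure.

I would instead return to the uncleaved protein, since losing the cationic tag can itself abolish adsorption. The tag and linker probably suspend the sheet just above the negative surface, where it can bend. I would deposit 50–100 ng in phosphate at pH 6.5, where histidines carry more charge, with no divalent cations, and rescan for up to an hour. If nothing bound, I would drop half a pH unit. From cross-sections of separate islands I would calculate arctan(rim rise / horizontal distance), and label the slopes as those of tethered patches.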